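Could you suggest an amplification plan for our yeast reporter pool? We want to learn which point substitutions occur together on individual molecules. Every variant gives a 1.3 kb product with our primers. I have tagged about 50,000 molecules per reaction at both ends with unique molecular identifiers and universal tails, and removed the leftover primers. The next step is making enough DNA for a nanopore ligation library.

Use one ordinary PCR with the universal primers.

Amplification needs more thought when a few dozen templates spanning roughly 0.7–10 kb share a tube and require about forty cycles. There, four ten-cycle rounds, with bead cleanup and one-third transfer into fresh mix, can supply a library while retaining long products. Your molecules are all 1.3 kb, so none has a length advantage, and you have plenty. Extra rounds would mainly add handling.

Start with about 25 cycles, using a high-fidelity polymerase and its recommended extension time. Include a no-template control. Check for a single band at the expected size, clean with beads, and measure the concentration. If the yield is low, add a few cycles next time; if a high smear appears, use fewer.

Calculate library input as fmol ≈ 1,515 × ng / length in bp, so 100 ng supplies about 117 fmol. After sequencing, group reads by identifier pair, discard chimeric pairings, and aim for about 15 reads per consensus. Read the linked substitutions from those consensus sequences.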